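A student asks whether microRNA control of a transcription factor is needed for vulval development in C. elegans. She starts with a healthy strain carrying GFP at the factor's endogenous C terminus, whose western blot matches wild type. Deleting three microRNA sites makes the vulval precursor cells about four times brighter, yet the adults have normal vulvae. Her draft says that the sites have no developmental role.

**1. What mistake could her draft be making?**

It could be dismissing sites that the native gene needs. Healthy worms show only that the fusion is active enough for normal development, and a blot reports only quantity. A slightly impaired fusion can accumulate without reaching the activity that disrupts the vulva.

**2. Which experiment should come next?**

She should inject untagged worms to create the identical deletion, since the existing edit lies too close to GFP to separate by crossing. She should then grade vulval defects in both mutants and both parents, and check by RT-qPCR that the mRNA responds similarly in each background. The tagged pair supplies the expression measurement, and the untagged pair decides the phenotype.

**3. What would implicate GFP?**

Comparable derepression with stronger defects in untagged worms would do so. Weaker regulation of a direct target in the tagged parent would add support. Such masking rests on evidence from a single fusion, so she must test for it before assuming it.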